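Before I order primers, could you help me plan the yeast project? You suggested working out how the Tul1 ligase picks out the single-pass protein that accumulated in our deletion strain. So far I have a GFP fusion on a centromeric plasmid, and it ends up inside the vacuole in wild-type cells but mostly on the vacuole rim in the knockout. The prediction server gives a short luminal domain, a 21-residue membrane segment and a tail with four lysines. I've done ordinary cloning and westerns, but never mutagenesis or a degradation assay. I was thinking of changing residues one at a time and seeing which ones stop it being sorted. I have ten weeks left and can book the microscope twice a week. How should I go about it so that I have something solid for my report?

I'd make about six targeted mutants, since a full scan would eat your ten weeks. Tul1 has been linked to recognition of polar residues in membrane segments, so look for those, and use a helical wheel to see whether they share a face. Change up to three to leucine, individually and together. If nothing is polar, substitute blocks of three or four residues. Also change all four tail lysines to arginine to test the likely ubiquitination sites, and replace the whole span with polyvaline of equal length, keeping its boundary residues. If that still sorts in a Tul1-dependent way, the replaced side chains aren't required, and any point mutant there that blocks sorting is probably interfering.

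Spend weeks 1 to 3 cloning and sequencing, using a mutagenesis kit with back-to-back primers and buying the multiple changes as fragments. Meanwhile, blot your existing strains for GFP. It survives in the vacuole after the fusion is degraded, so free GFP as a fraction of total signal is your degradation assay. Your strains must be PEP4-positive, with GFP on the cytosolic tail.

In weeks 4 to 8, test three transformants per construct in both strains at mid-log phase. Blot them and score 100 cells each, blind, using FM4-64 to mark the rim. Rim signal suggests lost sorting, whereas ER retention is uninformative. Keep two weeks for writing.

Even if the membrane mutants all sort normally, quantified Tul1 dependence plus the lysine test makes a solid report.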